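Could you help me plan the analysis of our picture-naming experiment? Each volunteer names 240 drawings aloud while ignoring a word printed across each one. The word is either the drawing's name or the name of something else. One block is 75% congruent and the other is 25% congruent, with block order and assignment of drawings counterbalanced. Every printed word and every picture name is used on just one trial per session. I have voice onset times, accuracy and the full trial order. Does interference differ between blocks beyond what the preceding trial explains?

The usual approach is to test the congruency-by-block interaction while adjusting for previous-trial congruency. Its flaw appears when a few distractor words keep returning. Each word can then retrieve the response from its last appearance, often several trials back, and speed responding if that response is needed again. Those matches are unevenly spread across conditions and can produce the whole interaction, so such designs need a covariate for response match. Laboratories disagree on how much it explains, so check it directly if you ever reuse words.

Your words each appear on one trial only. None has an earlier response in the session to retrieve, and there is no match to code. The usual analysis is right, so proceed as follows.

1. In the complete log, code current congruency (`cong`) and previous-trial congruency (`prev_cong`) as +0.5 for incongruent and −0.5 for congruent. Code `block_type` as +0.5 for mostly congruent and −0.5 for mostly incongruent.
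2. Remove each block's first trial, microphone failures, errors and trials following errors.
3. Fit a multilevel model of naming times with `cong * block_type`, random intercepts for participants and drawings, and the random slopes your data support.
4. Test whether block position moderates the interaction. If it does, analyse first blocks separately, as your counterbalancing permits.
5. Add `cong * prev_cong`, keeping the same trials.
6. Report the congruency-by-block estimate and its confidence interval from both models, and inspect error rates for a trade of accuracy for speed.

A positive interaction that survives step 5 means interference is greater in the mostly congruent block, beyond what previous-trial congruency explains. With no repeated word-response pairings to learn, you can reasonably read it as an adjustment to the block's overall composition.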